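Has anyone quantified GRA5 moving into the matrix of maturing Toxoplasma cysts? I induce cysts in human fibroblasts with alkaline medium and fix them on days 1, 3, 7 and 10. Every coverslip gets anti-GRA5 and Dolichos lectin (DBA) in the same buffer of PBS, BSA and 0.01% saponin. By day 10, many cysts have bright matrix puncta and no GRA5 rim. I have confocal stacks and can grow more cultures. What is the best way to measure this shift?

Restain before measuring, because your buffer can produce that shift. Cysts change in detergent sensitivity as they age. Continuous 0.01% saponin spares most young rims but can erase about half by day 10, so identical handling does not make the ages comparable.

1. Grow three coverslips for each age. Fix them in 4% paraformaldehyde for 10 minutes and quench in 0.1 M glycine.
2. Give the first a single 10-minute pulse of 0.01% saponin and wash it away. Use no detergent in any later block, antibody, lectin or wash. This step matters most, because it preserves the rim.
3. Block the second with 0.01% saponin for 30 minutes at room temperature and retain saponin throughout. You need it because the pulse leaves walls unstained on days 1 to 3, whereas this reveals them from day 2.
4. Handle the third like the second, substituting 0.2% Triton X-100. It exposes day-1 walls and controls for extraction, though it weakens even young GRA5 rims.
5. Choose cysts by transmitted light and verify them with a bradyzoite marker. Choosing by DBA would exclude young pulsed cysts.
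6. Calculate cysts with a rim divided by cysts imaged for every age and treatment.
7. Where DBA shows, mask the widest plane and measure concentric one-pixel layers. Subtract background and divide each channel by its maximum. GRA5 peaking at or just outside DBA suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

If rims persist after the pulse but vanish in continuous detergent, suspect extraction. Your puncta may be displaced or newly accessible protein, so a dark pulsed interior does not establish absence. None of these treatments reliably exposes granules within bradyzoites.

This advice rests on limited work with one strain in fibroblasts. Try your youngest and oldest ages first, and do so for each new protein, since GRA7 tolerates continuous saponin.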